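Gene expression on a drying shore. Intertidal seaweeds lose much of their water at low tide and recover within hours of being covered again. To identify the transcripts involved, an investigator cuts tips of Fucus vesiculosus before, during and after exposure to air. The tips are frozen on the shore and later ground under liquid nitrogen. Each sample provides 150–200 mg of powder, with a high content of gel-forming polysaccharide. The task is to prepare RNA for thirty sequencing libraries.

The extraction should be chosen by lineage. In agar-producing red seaweeds, the conventional CTAB/LiCl procedure sacrifices most of the RNA that quick guanidine lysis and a silica column would recover. Fucus is a brown seaweed, so that concern does not apply. Its abundant phenolics and viscous alginate tend to defeat columns, and the conventional procedure is appropriate. A typical version follows.

1. Prepare RNase-free buffer containing 2% CTAB, 2% polyvinylpyrrolidone, 2 M sodium chloride, 100 mM Tris-HCl at pH 8.0 and 25 mM EDTA. Add 2-mercaptoethanol to 2% just before use, working in a fume hood.
2. Add 1 mL to the frozen powder and vortex until it is fully dispersed. Continue mixing for about ten minutes.
3. Add an equal volume of chloroform, without phenol. Mix thoroughly and centrifuge at 12,000 g for fifteen minutes.
4. Transfer the upper phase without disturbing the interface, and repeat the chloroform extraction.
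5. Add one quarter volume of 10 M lithium chloride to the final aqueous phase and leave it overnight at 4 °C.
6. Centrifuge at 12,000 g or more for thirty minutes at 4 °C. Wash the pellet with 70% ethanol, dry it briefly and dissolve it in 20–30 µL of RNase-free water.
7. Treat with DNase before preparing libraries.
8. Measure yield and examine integrity by electrophoresis. Expect a few micrograms or more, and look for a 28S/18S ratio of at least 1.0. Absorbance ratios should be near 2, although they can mislead below roughly 80 ng/µL.

Guidance for seaweeds rests on a limited range of species, and season and condition may alter recovery. Before committing the experimental samples, extract three portions from one batch of spare powder. If several variants yield enough, keep the one with the best integrity, since a large yield may still be degraded.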